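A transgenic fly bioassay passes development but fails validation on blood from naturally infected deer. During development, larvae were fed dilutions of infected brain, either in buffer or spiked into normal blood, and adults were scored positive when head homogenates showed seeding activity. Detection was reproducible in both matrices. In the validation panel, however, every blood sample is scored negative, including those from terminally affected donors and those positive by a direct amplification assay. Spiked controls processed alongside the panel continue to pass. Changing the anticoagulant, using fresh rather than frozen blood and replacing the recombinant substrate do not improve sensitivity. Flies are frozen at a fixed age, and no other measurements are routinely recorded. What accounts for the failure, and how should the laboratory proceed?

Most likely, the endpoint was validated on the wrong material. Spiked blood still contains brain prions, so it excludes matrix inhibition without showing that endogenous blood prions behave similarly. Infected blood can accelerate climbing decline and death in PrP flies without detectable head seeding, even after a second passage, so the laboratory may be scoring affected flies as negative. Blood prions may propagate differently, or the ingested dose may simply be too low to yield detectable seed.

The laboratory should repeat the exposure with matched positive and negative donor blood in PrP and non-PrP flies, recording blinded climbing and survival. Faster decline with infected blood, confined to PrP flies, is a presumptive positive that negative heads should not overrule. The defect should transmit on passage from PrP flies but not from non-PrP flies. Heads sampled at several ages, including moribund flies, can check for late seeding.

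If neither a phenotype nor seeding appears, it should try buffy coat and PMCA on heads, falling back on direct amplification. Any revised assay needs a fixed cutoff and revalidation on independent, blinded, naturally infected samples. Positives need independent confirmation, since the phenotype's field accuracy is unknown and it is not formal proof of prions.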